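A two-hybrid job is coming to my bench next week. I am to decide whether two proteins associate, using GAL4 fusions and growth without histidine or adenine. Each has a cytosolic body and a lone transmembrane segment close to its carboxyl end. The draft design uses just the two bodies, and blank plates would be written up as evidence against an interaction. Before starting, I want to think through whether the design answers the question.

What would a blank plate tell me? Only that two shortened proteins gave no signal. Both are tail-anchored, and I know that trimming such a protein can remove a true interaction. LsNAC069 from lettuce binds selected partners in standard GAL4 yeast with anchors present on both sides. Its soluble portion misses them, even those verified in plant cells. Perhaps my pair is different, but the draft gives me no way to find out.

So my main test will use both proteins complete to their own stop codons, with the GAL4 domains on the amino ends. Beside it I'll put the same bait with a prey cut off just ahead of the helix. I'll use both selections, add empty-vector and unrelated-protein pairings, and run a western. An expressed deletion that fails where the whole prey succeeds would show that the signal depends on the anchor region. If both fail, I'll try the bait without its anchor, or split-ubiquitin. Any positive goes on to co-localization and reciprocal co-immunoprecipitation. I'm rewriting the design around the intact pair.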